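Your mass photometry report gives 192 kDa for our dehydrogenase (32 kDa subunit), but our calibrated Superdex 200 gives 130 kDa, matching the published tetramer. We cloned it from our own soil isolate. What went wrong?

Quite possibly nothing went wrong, and your enzyme is a hexamer, since 192 kDa is exactly six subunits. Mass photometry is essentially independent of shape, whereas gel filtration reports hydrodynamic size, so a compact or slightly sticky hexamer can elute late and pass for a tetramer. Photometry's nanomolar working concentration also favours dissociation, making an artificially large complex unlikely. Your isolate's enzyme may differ from the published one, and even one substitution can change assembly. Compare the sequences, and check whether the published tetramer also rests on gel filtration alone. Look especially for an extra cysteine, which can occasionally link subunits into dimers that build a larger assembly. Run SDS-PAGE with and without reductant, and if linked dimers appear, repeat the photometry with and without DTT.

The next possibility is that both results are right, because buffer, cofactor or storage shifts the assembly. Measure a fresh column peak fraction by mass photometry in the running buffer, with and without cofactor. Also rerun the column with 300 to 500 mM NaCl, as earlier elution would suggest that the resin was holding it back.

Less likely is a photometry calibration error or sample mix-up. Including a known protein of similar mass in the same buffer, and running the submitted aliquot on SDS-PAGE, will check both.

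The deciding experiment is SEC-MALS, using about 100 µL at 2 mg/mL, which gives the mass of that very peak regardless of where it elutes. It averages unresolved species, so repeat at a lower concentration to see whether the mass shifts. Native mass spectrometry or analytical ultracentrifugation would also serve. Until then, report 130 kDa only as an apparent mass.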